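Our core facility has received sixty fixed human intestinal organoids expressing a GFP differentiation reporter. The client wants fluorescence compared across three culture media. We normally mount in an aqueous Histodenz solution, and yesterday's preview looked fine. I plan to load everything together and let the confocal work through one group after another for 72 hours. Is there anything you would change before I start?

Yes, I would pilot 1% (w/w) EDTP, also called Quadrol, in your mountant. The last group will wait two days at room temperature, where GFP fades even unilluminated, and could appear less differentiated. EDTP, which is not EDTA, boosts fluorescence and partly preserves it. Its performance in Histodenz needs testing, and multiday protection is not well measured.

1. Stir 1 g into 99 g of mountant, then measure pH and refractive index.
2. Equilibrate spare organoids in the dark at 25 °C in supplemented, plain and pH-matched plain mountant. Allow about an hour, or longer if brightness is still changing.
3. Record baselines and run your 72-hour program, leaving some organoids unexposed until the end to reveal storage loss.
4. Compare diameters and retention, which is final over initial intensity after background subtraction.
5. If retention improves without distortion, treat all groups identically, because EDTP itself raises brightness. Include 1% in any gel and overlying liquid to avoid washout.

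For the client's run, interleave the groups, use low power and rescan the first organoid last.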